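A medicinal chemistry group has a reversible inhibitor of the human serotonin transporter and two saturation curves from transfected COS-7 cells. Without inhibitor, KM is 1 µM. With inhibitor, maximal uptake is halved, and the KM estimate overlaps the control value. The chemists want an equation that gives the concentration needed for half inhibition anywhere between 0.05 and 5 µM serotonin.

Measure IC50 at 0.05, 1 and 5 µM serotonin, in parallel under initial-rate conditions with equal preincubation, and fit the equation derived below.

At rest the transporter faces outward. During transport it collects facing inward, because the potassium-bound return is slowest. Let θ = [S]/(KM + [S]) describe progress from rest to saturation, and let Kic and Kiu be the apparent inhibition constants at those extremes. Weighting each contribution gives

v/v0 = 1/{1 + [I][(1 − θ)/Kic + θ/Kiu]}.

Setting v/v0 to one half yields

1/IC50 = (1 − θ)/Kic + θ/Kiu.

Potency is therefore constant only when Kic equals Kiu. Inward preference makes Kiu smaller. If, for illustration, Kiu = Kic/4, IC50 falls about threefold across the chemists' range.

The same rate law gives a relative KM of f + (1 − f)Kiu/Kic, where f is the fraction of Vmax remaining. Here that would be about 0.6, which can easily sit within the error of an inhibited curve. Comparing IC50 values, with confidence intervals, is thus the more sensitive test. Translating the fitted constants into true state affinities requires a model of the whole cycle.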